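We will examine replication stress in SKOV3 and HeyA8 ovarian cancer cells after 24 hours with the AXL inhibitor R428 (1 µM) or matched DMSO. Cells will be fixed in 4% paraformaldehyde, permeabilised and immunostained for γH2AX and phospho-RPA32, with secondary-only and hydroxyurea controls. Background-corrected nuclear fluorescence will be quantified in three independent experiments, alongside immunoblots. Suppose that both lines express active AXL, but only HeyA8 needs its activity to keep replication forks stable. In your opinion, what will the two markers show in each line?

I start from what the markers report. Destabilised forks expose single-stranded DNA, where RPA32 becomes phosphorylated, and both stalled and broken forks generate γH2AX. R428 at 1 µM should substantially inhibit AXL in both lines, but on your supposition only HeyA8 forks should suffer. Twenty-four hours lets most cycling cells attempt replication in the drug.

My main question is whether R428 could raise the markers independently of AXL. It can disturb lysosomes and kill cells by other routes, and apoptosis produces intense γH2AX. To erase the contrast, though, this would have to cause damage in SKOV3 rivalling the fork defect in HeyA8. Such toxicity generally becomes prominent at several micromolar or with longer exposure. At 1 µM for a day, I might see some vacuoles, but widespread DNA damage with RPA32 phosphorylation seems unlikely.

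I also wonder whether arrest could empty S phase and hide the response. That would need most HeyA8 cells to stop before replicating, or to clear their damage before fixation. Partial slowing is more plausible, and would shrink the signal without removing it.

So I expect both γH2AX and phospho-RPA32 to rise in HeyA8 relative to DMSO, mainly in a subset of replicating nuclei and probably less strongly than with hydroxyurea. In SKOV3, both should stay near their own DMSO baseline, which need not be low. The immunoblots should show the same pattern, while hydroxyurea should raise both markers in both lines.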